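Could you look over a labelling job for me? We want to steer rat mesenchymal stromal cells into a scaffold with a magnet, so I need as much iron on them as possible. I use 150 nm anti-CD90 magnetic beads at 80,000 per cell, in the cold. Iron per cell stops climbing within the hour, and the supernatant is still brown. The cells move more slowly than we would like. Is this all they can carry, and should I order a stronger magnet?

Try replacing the beads first, because your cells may be only about half loaded. Brown supernatant shows that beads remain, but the few that bind well may be gone, so waiting longer is unlikely to help.

Put a million cells in 100 µL of cold PBS with BSA and add your usual dose. Incubate for 30 minutes at 4°C, mixing gently every 10 minutes. Centrifuge for 10 minutes at 300 × g, throw away the supernatant, and resuspend with new beads.

Stop parallel tubes after one, two, three, four and five rounds. Wash each twice and read iron per cell against bead standards containing cells. Adopt the round after which loading stops increasing, provisionally the third. Treat CD90-negative cells identically so that accumulating background does not pass for specific binding.

The explanation is unproven, and I cannot promise the gain in rat cells. Give another tube the whole dose at once for the same total time to see whether replacement itself helps. If new beads add nothing, your original ceiling holds, and the magnet is worth considering.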